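Single-molecule tracking is meant to tell us how long a motor protein walks before leaving its track. Attach a long, trailing DNA, and the walks can appear longer, although drag is negligible. Probably the cargo slows the detached motor's escape, so it rebinds unseen and two walks are counted as one.

Materials chemists, meanwhile, put different dyes on two peptides to see how well they mix within a fiber. Exchange the dyes, and the apparent mixing can change. Each dye probably disturbs each peptide's interactions differently, so its effect cannot be assumed to cancel across samples.

The physics differs, but both measurements describe a molecule together with its attachment. Take that thought into an enzyme laboratory.

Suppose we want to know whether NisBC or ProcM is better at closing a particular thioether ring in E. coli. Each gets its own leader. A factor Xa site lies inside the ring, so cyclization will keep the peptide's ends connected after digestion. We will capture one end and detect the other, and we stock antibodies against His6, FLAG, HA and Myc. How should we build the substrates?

Whatever we put on those ends becomes our cargo or dye. Identical tags look like a fair comparison, but two enzymes may respond to them differently, and we could mistake rejection of a tag for inability to make the ring.

Analogy cannot tell us which tag to choose. It is a particular fact that a FLAG reporter cyclized by NisBC can fail entirely with ProcM, and that the more neutral HA can restore cyclization. Charge is the likely, unproven reason. So start ProcM with His6 and HA, and test both HA and FLAG versions with each enzyme, including synthetase-free controls. If the ranking changes with the tag, report it for each tagged substrate and name no overall winner.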